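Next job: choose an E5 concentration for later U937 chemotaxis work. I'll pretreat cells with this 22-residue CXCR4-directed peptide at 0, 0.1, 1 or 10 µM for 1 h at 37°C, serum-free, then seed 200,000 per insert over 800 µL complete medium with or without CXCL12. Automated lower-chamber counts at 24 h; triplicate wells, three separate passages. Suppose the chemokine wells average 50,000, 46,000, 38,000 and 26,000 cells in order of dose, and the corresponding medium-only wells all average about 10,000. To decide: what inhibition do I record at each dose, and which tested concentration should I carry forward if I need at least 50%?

If your chosen dose later proved to be wrong, the first explanation I would consider is that E5 had killed cells during the serum-free hour, leaving fewer to migrate. To turn 50,000 into 26,000, it would have to remove about half of the motile cells. Your medium-only wells received the same pretreatment, so they should then have fallen from 10,000 to about 5,000. They stay at 10,000 at every dose, which argues strongly against toxicity, slowed growth or general immobility on that scale.

Those wells could mislead you if their counts were mostly debris or dead cells falling through the membrane. However, 5% passage over 24 hours is reasonable for live U937 cells, and dead material would have to replace the lost cells almost exactly at each dose to keep the baseline flat. That is an unlikely coincidence, and a viability dye at counting would easily confirm it.

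The other thing those controls cannot show is what happens during the long incubation, as the gradient fades and migrated cells divide. Equal growth multiplies all the counts and cancels from the percentage. A fading gradient or peptide dissociation would more likely understate early inhibition than create it. These effects tie your numbers to this 24-hour format, but give no reason to change the choice of dose.

Subtracting the matching background gives CXCL12-dependent migration of 40,000, 36,000, 28,000 and 16,000 cells. You should therefore record 0% inhibition for the untreated cells, 10% at 0.1 µM, 30% at 1 µM and 60% at 10 µM. The uncorrected counts would give only 48% at the top dose, but they include migration that does not depend on CXCL12. Carry forward 10 µM, the only tested concentration that meets your 50% requirement, and keep the same pretreatment and timing.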